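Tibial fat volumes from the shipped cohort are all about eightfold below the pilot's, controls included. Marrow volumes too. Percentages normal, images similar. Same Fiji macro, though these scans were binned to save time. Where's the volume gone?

The volume has almost certainly gone into the voxel calibration. Binning by two doubles the voxel edge in all three dimensions, so the same bone occupies one eighth as many voxels. If the macro still uses the pilot's voxel size, or simply reports counts, every volume falls eightfold while percentages stay normal.

Open one pilot and one new stack in Fiji and compare Image > Properties with each reconstruction log, checking width, height, depth and units. Then search the macro for a hardcoded voxel size, Set Scale command or conversion factor. A global scale left over from the pilot can also override the correct one. For a quick independent check, measure the shaft width in both stacks. The new bones should span about half as many pixels but the same distance in millimetres.

Enter the correct dimensions and rerun, or multiply the existing volumes by eight if the logs confirm exactly double the voxel edge. If the calibration is already right, look at whether the macro actually uses it when converting counts to volume. Also check anything specified in pixels or slices, since growth plate offsets, region lengths and filter radii would now cover twice the distance.

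Before pooling cohorts, downsample a few pilot stacks by two in each dimension, using averaging, and reanalyse them. Coarser voxels can lose small adipocytes and merge neighbouring ones, and this estimates how much that matters. If the difference is appreciable, analyse everything at the coarser resolution. Have the macro print voxel size beside every result from now on.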